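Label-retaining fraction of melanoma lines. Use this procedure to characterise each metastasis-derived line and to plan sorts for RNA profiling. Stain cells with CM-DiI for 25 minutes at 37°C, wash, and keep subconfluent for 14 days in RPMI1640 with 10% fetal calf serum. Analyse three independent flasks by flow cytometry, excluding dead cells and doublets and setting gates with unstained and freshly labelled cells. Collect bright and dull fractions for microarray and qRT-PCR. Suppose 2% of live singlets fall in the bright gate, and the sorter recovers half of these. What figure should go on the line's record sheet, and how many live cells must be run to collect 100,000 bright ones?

Your two numbers come from different stages of the procedure. The analyser tells you what fraction of the culture is bright, while sorter recovery tells you how many of those cells reach the tube. Recovery therefore affects the number you must run, but not the fraction you record.

One concern is that culture conditions could create slow-dividing cells with no counterpart in a tumour. Serum, plastic and local crowding can all influence division, and the fraction in vivo could be quite different. That would matter if you were claiming that 2% of the original metastasis was quiescent. You are characterising lines under defined conditions and sorting from those same conditions, so even a large difference in vivo would change neither number. Keeping the flasks subconfluent also limits the most obvious cause of induced arrest.

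Another possibility is that bright events are dying cells or clumps, which could matter at a frequency this low. Your viability and doublet gates address both. Uneven initial staining could contribute too, but 14 days allows roughly seven to fourteen doublings at typical growth rates. That dilutes the dye a hundredfold or more, well beyond the usual spread of a reasonable stain, and your freshly labelled control shows that spread.

Record 2% CM-DiI label-retaining cells among live singlets at day 14, in subconfluent culture in RPMI1640 with 10% fetal calf serum, together with the gate definition and the variation between flasks. With half recovered, you collect 1% of the input, so 100,000 bright cells requires 10 million live singlets through the sorter. Harvest somewhat more, roughly 12 to 15 million cells, to cover handling losses, dead cells and doublets, and repeat the calculation with each line's own fraction.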